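An orange glow on a filter is how oceanographers spot Richelia, a bacterium living inside diatoms. In some blooms it glows red, for unknown reasons, like its host's chloroplasts, and occupied cells are scored as empty.

Similarly, an antibody against the enzyme PTEN largely misses one oxidized form, probably because the site it grips is masked. The protein seems to disappear from the blot although it is still there. Both methods mistake an unfamiliar form for absence.

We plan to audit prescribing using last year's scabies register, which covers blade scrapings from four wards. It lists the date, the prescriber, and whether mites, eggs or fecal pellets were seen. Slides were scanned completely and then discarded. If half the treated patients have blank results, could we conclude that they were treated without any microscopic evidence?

That conclusion treats three named appearances as exhaustive, but a search keyed to particular appearances says little about others. Severed mite parts and hatched shells are our red Richelia or masked PTEN, present but liable to go unrecorded. The audit could therefore overstate unsupported prescribing. Our difficulty is greater in one respect, since we have no specimens to re-examine.

Fragments often occur without intact mites or eggs, and even a complete scan can pass them off as debris. Proceed as follows.

1. Ask the readers whether they reliably counted fragments. If so, this undercount does not apply.
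2. Otherwise, report the proportion "with mites, eggs or fecal pellets recorded" as a lower bound, with no correction factor.
3. Describe the rest as having none of those three recorded, noting that fragments were not recorded separately.
4. Add illustrated register columns for mite fragments (legs, mouthparts, body pieces) and eggshell fragments (split shells, halves, slivers, scraps).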